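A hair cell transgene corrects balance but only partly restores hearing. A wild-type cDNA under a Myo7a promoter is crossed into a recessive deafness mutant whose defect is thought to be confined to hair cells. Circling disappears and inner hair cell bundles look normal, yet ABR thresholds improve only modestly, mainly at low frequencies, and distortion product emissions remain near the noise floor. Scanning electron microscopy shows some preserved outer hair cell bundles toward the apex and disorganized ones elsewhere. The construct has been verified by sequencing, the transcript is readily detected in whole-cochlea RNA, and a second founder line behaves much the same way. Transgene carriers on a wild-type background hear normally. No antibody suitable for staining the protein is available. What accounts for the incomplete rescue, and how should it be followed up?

Most likely the transgene is underexpressed in outer hair cells, especially toward the base. The standard Myo7a promoter follows only the canonical isoform, which is abundant in vestibular and inner hair cells, weak in apical outer hair cells and essentially absent from basal ones, whose MYO7A probably comes from another start site. That would restore balance and some low-frequency hearing while leaving the cochlear amplifier defective. Two similar founders argue against an insertion effect, and whole-cochlea RNA cannot show which cells express the transgene.

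The alternatives are that expression starts too late for the earlier-developing basal cells or, less likely, that outer hair cells need another isoform of the rescued gene. Normal hearing in carriers argues against toxicity.

1. Run RNAscope against transgene-specific sequence, such as its untranslated region, at about E17, P1 and P6, before cells are lost. Compare inner and outer hair cells in each turn, using carriers on a wild-type background and noncarrier controls. Persistently weak outer hair cell signal indicates inadequate expression, while delayed signal indicates timing.
2. If expression is low, replace the promoter. Deliver a tagged cDNA at P0 to P1 using AAV9-PHP.B and a Myo15 or ubiquitous promoter, checking the tag in basal outer hair cells. Recovery of emissions would confirm the explanation. Doubling transgene dosage is simpler, but won't help silent cells, and more founders or insulators are unlikely to either.
3. If expression is late, or bundles are already damaged at birth, use a Rosa26 CAG-lox-stop-lox allele with Atoh1-Cre.
4. If expression is early and strong, identify the outer hair cell isoforms and revisit whether the defect is confined to hair cells.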